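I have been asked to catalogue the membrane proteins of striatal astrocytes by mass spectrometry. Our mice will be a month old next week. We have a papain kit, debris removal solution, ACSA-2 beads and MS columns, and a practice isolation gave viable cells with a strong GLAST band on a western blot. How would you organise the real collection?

Order anti-O4 beads and use them ahead of the astrocyte selection. Otherwise, only about six cells in ten may be astrocytes, and most of the others will be oligodendrocyte-lineage cells whose proteins would enter your catalogue. They survive debris removal and probably bind ACSA-2 themselves. Such a mixture would still give a strong GLAST band.

Working cold, Fc-block the cleared suspension and give it 15 minutes with anti-O4 beads. Wash the cells, apply them to a rinsed column on the magnet, and collect everything that runs through, including three 500 µL washes. Pellet those cells, label them with ACSA-2 beads for 15 minutes, wash, and select over two fresh columns. Rinse away BSA before protein extraction.

Roughly 85% astrocytes is a reasonable hope, though it is not well established. Divide your next practice sample, deplete one half, and compare recovery, viability, ACSA-2 and O4 by cytometry. Repeat the depletion if O4 stays well above 5–10%. Microglia are not removed by this step, so flag both microglial and myelin proteins as possible carry-over.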